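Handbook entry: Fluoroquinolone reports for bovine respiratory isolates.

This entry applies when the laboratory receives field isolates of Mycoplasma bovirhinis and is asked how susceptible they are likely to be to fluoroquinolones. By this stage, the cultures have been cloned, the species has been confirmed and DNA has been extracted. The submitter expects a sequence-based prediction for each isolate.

Reading only gyrA and ordinary parC can misclassify about half of the low-susceptibility isolates, because the Ser80 substitution often lies solely in a divergent homolog, parC′.

1. Amplify and sequence gyrA, parC and parC′ separately, since type-strain primers overlook parC′.
2. Predict low susceptibility when GyrA Ser83 and either homolog's Ser80 are substituted (Escherichia coli numbering), because GyrA alone discriminates poorly.
3. Predict higher susceptibility only if every homolog present is wild type. If neither amplifies, the test is invalid.
4. Measure minimum inhibitory concentrations for other patterns and some routine calls, because the rule rests on association.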